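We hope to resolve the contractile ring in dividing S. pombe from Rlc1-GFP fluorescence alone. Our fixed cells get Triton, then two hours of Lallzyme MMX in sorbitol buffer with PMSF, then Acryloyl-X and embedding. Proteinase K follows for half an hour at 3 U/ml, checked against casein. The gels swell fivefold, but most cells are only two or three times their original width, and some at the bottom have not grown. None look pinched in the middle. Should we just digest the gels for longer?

Take the PMSF out first. Besides attacking the wall, Lallzyme has a contaminating protease, and your light proteinase K treatment probably depends on its help. Without it, the fixed cytoplasm can remain too connected to follow the gel. Small cells at the gel bottom fit that explanation, whereas leftover wall tends to produce hourglass shapes. A longer gel digestion might help expansion, but it would put more GFP at risk.

On the next run, also leave out the early Triton, since permeabilizing costs fluorescence and makes the tag more vulnerable during wall removal. Triton can stay in the later proteinase K buffer. Add freshly prepared glutathione to the gel solution at 0.05% to shield GFP from radicals, and keep your present proteinase K dose and time, at 37°C.

The PMSF effect has not been widely confirmed, so split one fixed batch and prepare it with and without the inhibitor. Look for fivefold increases in both cell width and nuclear diameter, with crisp cytosolic borders. Raise proteinase K only if the inhibitor-free cells still fall short.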